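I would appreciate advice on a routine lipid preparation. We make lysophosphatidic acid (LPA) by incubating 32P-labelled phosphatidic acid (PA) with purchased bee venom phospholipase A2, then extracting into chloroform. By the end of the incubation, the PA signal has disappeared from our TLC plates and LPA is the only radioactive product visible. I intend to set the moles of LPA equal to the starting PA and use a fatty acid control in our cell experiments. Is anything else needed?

Yes, you need to find out how much label actually stayed in LPA. Commercial bee venom enzyme can convert some LPA to monoglyceride, probably through a contaminating phosphatase. The freed 32P washes into the aqueous layer, leaving an unlabelled lipid that your plate misses and your fatty acid control does not cover. No typical extent is established, so test your lot.

1. Run a short time course alongside a tube without enzyme, and count the input and both phases.

2. Re-extract the aqueous layers with butanol to separate stray LPA from inorganic phosphate.

3. Subtract the control's phosphate counts from the digest's and divide by input counts. This is the fraction dephosphorylated.

4. Develop a second plate in hexane/diethyl ether/acetic acid (60:40:1) with monoglyceride, diglyceride and fatty acid standards, and stain with primuline.

5. If monoglyceride builds up, reduce the time or enzyme dose and isolate the LPA by preparative TLC.

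Base your doses on recovered LPA counts divided by the PA's decay-corrected specific activity. Until these checks are done, call the material crude LPA.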